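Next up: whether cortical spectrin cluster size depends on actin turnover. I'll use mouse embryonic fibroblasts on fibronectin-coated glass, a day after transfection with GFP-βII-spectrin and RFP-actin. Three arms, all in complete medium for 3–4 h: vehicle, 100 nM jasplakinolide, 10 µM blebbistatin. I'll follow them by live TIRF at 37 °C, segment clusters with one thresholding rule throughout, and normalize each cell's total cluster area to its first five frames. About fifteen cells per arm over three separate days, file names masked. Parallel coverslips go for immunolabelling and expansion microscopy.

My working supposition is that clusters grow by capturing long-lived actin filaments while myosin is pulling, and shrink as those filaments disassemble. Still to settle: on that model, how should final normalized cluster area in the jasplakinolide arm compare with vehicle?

Let's follow the spectrin. GFP-tagged molecules join the cortex, collect in clusters and count toward our area if they lie within the TIRF field and exceed the threshold. On your model, they leave when the captured filaments disassemble. Jasplakinolide slows that exit while myosin keeps pulling, so we should accumulate clustered spectrin.

Where else could it go? Stabilized actin can form aggregates that carry spectrin above the evanescent field, or clusters could compact and become brighter without covering more area. To reverse our answer, those losses would have to outweigh capture across the basal cortex. At 100 nM we expect a largely spread cell with a working cortex, so they are more likely to trim the increase. The RFP-actin channel and expanded samples will help us spot them.

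Could we instead be watching cells die? That would require widespread retraction, blebbing or detachment within four hours. Those are mainly concerns at higher doses or longer exposures, and they would be conspicuous in the movies, so death is an unlikely explanation here.

Finally, we divide by the first five frames. These need to precede or coincide with drug addition, so that our baseline does not already contain the response. Bleaching should pull both arms down similarly.

We therefore expect final normalized cluster area to be higher with jasplakinolide than with vehicle, rising above 1 while vehicle stays near 1. The model gives us that direction, but no particular fold change.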